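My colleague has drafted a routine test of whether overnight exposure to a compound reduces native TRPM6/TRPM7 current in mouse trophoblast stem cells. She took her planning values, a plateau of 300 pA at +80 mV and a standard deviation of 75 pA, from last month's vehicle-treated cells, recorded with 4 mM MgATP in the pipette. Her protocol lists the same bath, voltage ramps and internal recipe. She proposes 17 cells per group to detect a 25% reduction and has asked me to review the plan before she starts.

The plan is sound. Amplitude forecasts for these channels go wrong when someone takes a nucleotide-free baseline and expects it to survive the addition of MgATP, on the strength of the insensitivity reported for overexpressed heteromers. Native currents are only partly protected by TRPM6 and are halved at around 3 mM. Her baseline, however, was recorded with the 4 mM MgATP she will use again. The inhibition is already contained in her 300 pA, and her standard deviation reflects the leak and noise at that amplitude. Scaling it down would count the inhibition twice.

She can proceed in the usual way.

1. Define the effect of interest. A 25% reduction from 300 pA is 75 pA.

2. Calculate the group size. For 80% power at a two-sided significance level of 0.05, n is approximately 16 × (SD/difference)². That gives 16 × (75/75)², or 16, and the small-sample correction brings it to her 17.

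3. Allow for losses. If about a quarter of her recordings usually fail before the plateau, she should schedule 23 per group. She should fix her seal and series resistance criteria beforehand.

4. Prepare the internal solution as before, with the same MgATP and free Mg2+, and use it for both groups.

5. Alternate vehicle and treated cells on each day, using several independent cultures and coded dishes.

6. Measure outward current at +80 mV after full development, around 400 seconds, because external divalent cations keep the inward current very small. Record capacitance too, in case treatment changes cell size.

7. Confirm the current's identity by its outward rectification and, in separate cells, its suppression by high internal Mg2+.

8. Report the difference between groups with a confidence interval, accounting for culture day.

I would approve the protocol with her expected amplitude and cell numbers unchanged.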